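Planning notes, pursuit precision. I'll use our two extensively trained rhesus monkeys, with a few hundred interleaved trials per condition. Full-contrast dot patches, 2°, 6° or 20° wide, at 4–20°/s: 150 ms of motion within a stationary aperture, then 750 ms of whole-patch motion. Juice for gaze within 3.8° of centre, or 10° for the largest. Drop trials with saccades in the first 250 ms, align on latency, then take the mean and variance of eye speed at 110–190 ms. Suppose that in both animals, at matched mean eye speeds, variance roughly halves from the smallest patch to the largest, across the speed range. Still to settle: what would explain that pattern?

Initial pursuit is largely open-loop: a pooled motion estimate is multiplied by a visuomotor gain. Motor noise that depends only on eye speed would give equal variances at matched means, so it cannot explain the halving.

Could the unequal reward windows do it? The largest patch has the loosest requirement, which should, if anything, encourage sloppier tracking, so they are a poor explanation.

The pattern indicates a real precision gain, with standard deviation about 30% lower. Larger patches may recruit more motion-sensitive neurons and average away some noise. They may also raise mean gain relative to its trial-to-trial fluctuations. Either would produce this result, and these variances alone won't apportion the two.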